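A bleached spot in the nucleus refills unusually fast when fluorescent influenza polymerase carries a certain mutation that stops it binding RNA caps. I'd have concluded that cap binding slows it. But another cap-binding mutant moves normally. The fast one also loses contact with a host enzyme, which probably accounts for part of its speed.

I also read about swapping a Golgi enzyme's stem for flexible linkers. Very short or full-length replacements lower activity, possibly through misfolding, while an intermediate one preserves it. In both cases a supposedly clean change seems to break something extra, and the feature under test gets undeserved credit.

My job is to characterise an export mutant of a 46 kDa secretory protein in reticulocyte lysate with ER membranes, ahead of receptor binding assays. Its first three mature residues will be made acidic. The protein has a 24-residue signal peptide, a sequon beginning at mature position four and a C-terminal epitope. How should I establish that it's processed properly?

My three residues also sit where several machines work. The export motif is my equivalent of cap binding or stem sequence, and glycosylation is what I'd be assuming I had spared. If it failed too, I could overrate the motif.

The analogies can't tell me the chemistry, but acidic residues between a cleavage site and a close sequon can prevent glycosylation with cleavage unaffected. Wild type gets its glycan despite being able to bind the receptor right there during translation. Poorer recognition by the sugar-transferring enzyme is an untested explanation, and other labs' results are mixed, so I need my own evidence.

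I'll make the acceptor asparagine a glutamine in wild type, in the mutant and in a cleavage-blocked version. I'll compare proteinase K-protected bands, running the 26 kDa marker off the gel. A cleaved, unglycosylated mutant should align with the first two standards, 2–3 kDa below wild type, and be unmoved by Endo H. If so, I'll confirm that glycan-free wild type still binds, then compare motifs in that background.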